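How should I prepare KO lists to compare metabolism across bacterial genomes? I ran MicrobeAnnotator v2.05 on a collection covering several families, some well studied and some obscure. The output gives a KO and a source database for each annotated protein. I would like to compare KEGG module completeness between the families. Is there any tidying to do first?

Most people begin by keeping just the rows sourced from KOfam, but that leaves the main problem in place. Certain KOfam profiles have no bit score threshold, and your version accepts anything that matches them. Even chance hits become KOs, inflating short modules especially.

Look up which KOs have no numeric threshold in the release you searched, and take them out of every list. To keep one, score the profile's training sequences against it and require your hit to reach their minimum. Failing that, report modules depending on it as unassessed. Apply the normal thresholds to everything else.

Your obscure families may now be undercounted. Go back to unfiltered search output and, for each protein without a call, select hits with e-value ≤ 1e-5 and bit score ≥ half the threshold. Assign the KO only if no selected hit names a different one.

Recompute completeness with the lowest e-value accepted hit per protein, and see which modules moved. The relaxed cutoffs have not been shown to be optimal, so check alignments wherever a conclusion rests on one gene.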